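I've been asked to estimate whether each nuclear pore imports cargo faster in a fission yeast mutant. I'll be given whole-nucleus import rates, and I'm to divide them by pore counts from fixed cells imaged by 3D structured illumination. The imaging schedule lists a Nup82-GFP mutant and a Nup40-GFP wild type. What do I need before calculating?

My denominator needs attention first. Strains with different nucleoporin tags give reproducibly different counts, whatever the reason, so I could attribute a tag difference to faster transport in the mutant.

I need Nup40-GFP in both, with import measured in those same strains. For stage-matched cells, I'll divide mutant pore density by each experiment's wild-type mean. Relative import per area divided by that ratio gives relative import per pore.

I'll also check total nuclear fluorescence per area in unreconstructed images. If only counts drop, I won't claim fewer, faster pores.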